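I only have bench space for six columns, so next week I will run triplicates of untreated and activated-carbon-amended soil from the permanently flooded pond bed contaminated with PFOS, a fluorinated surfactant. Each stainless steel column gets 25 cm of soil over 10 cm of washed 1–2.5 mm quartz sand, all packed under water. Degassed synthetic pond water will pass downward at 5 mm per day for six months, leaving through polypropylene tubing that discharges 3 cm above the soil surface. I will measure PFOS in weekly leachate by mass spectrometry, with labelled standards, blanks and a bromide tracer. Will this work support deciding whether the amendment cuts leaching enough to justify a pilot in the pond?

PFOS collects at air–water interfaces, so any air in the columns could retain it in a way that the flooded pond bed would not. Fine soil over coarse sand could also hold up water at the boundary if the sand drained freely. Here, however, the outlet sits 3 cm above the soil surface, keeping both layers submerged and under positive pressure. Packing under water and degassing the feed further limit trapped gas, so neither effect should matter.

The next question is whether enough water will pass. Six months at 5 mm per day supplies about 90 cm. Assuming a porosity near 0.45, the soil holds about 11 cm of water, giving roughly eight pore volumes. That might be too little to follow a sorbing compound through clean soil, but this soil is already contaminated and will release PFOS from the start. The sand holds about 4 cm of water, adding a delay of around a week that bromide will reveal. Water spends about three weeks in the soil, allowing ample contact with the carbon, and the comparison does not require the PFOS to be exhausted.

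Losses to the apparatus could lower the measured concentrations. However, stainless steel, polypropylene and coarse washed quartz bind little PFOS compared with soil or activated carbon, and they are identical in both treatments. Labelled standards correct for analytical differences if the carbon changes the dissolved organic matter, while blanks will expose background contamination.

Three columns per treatment give limited power for small effects, and weekly samples do not add independent replicates. Still, an amendment worth piloting should cut cumulative release severalfold. Even with variation of 20 to 30 percent between columns, a reduction of that size would be clear.

The work is very likely to support the decision about a pilot, because it compares leaching under saturated conditions like those of the pond bed for long enough to show a useful effect. It should go ahead as planned.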